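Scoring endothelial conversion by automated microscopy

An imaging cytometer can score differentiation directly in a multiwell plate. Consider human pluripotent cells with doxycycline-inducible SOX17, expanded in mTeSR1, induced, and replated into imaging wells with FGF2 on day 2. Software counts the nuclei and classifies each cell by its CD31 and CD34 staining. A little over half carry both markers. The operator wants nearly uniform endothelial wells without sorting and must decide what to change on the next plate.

Begin with the medium used before induction. Grow the stem cells in albumin-free E8 for several passages, starting with three, and then induce as before. Adjusting the imaging wells alone overlooks the state in which cells enter conversion, and extra FGF2 does not make up the difference. Adaptation can lift the CD31+CD34+ fraction from around six in ten to around nine in ten. The mechanism is unknown and the evidence covers one embryonic line, so image E8-adapted and mTeSR1 cultures together, with identical induction, fixation day and thresholds.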